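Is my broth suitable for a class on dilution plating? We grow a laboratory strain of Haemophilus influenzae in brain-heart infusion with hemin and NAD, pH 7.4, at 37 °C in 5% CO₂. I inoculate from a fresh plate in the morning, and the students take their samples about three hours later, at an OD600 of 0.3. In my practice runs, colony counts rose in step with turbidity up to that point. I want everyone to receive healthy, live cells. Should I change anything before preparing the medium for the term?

Counts and turbidity rise together when cells are dividing steadily and few are dying, as in exponential growth. At that stage, they have had little time to change the broth.

Starting pH becomes a concern when H. influenzae is left until stationary phase, at around 18 hours. By then it has acidified the medium, and a start as high as pH 9.0 can leave several times more live cells, probably by neutralizing acidic waste. Your students, however, sample at three hours and an OD600 of 0.3. Their cells never sit in spent broth, so keep pH 7.4 and prepare it as usual.

1. Dissolve 3.7 g of broth powder in water to make 100 ml. Autoclave at 121 °C for 15 minutes and let it cool.
2. On the morning of the class, add hemin to 10 µg/ml and NAD to 2 µg/ml, and warm the medium.
3. Suspend fresh colonies and inoculate vented tubes at the starting density you used in practice.
4. Shake at 200 rpm and 37 °C in 5% CO₂, reading the density against a blank of supplemented broth.
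5. At an OD600 of 0.3, have the students make tenfold dilutions promptly and spread 0.1 ml portions on chocolate agar, following your local containment rules.
6. Incubate the plates overnight at 37 °C in CO₂ and count those with 30 to 300 colonies.
7. Multiply the colony number by the dilution factor and divide by 0.1 ml to obtain CFU/ml.

Turbidity is a reasonable guide to timing here, because you have already checked it against plates over the range you use. Your present medium and schedule suit the job.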